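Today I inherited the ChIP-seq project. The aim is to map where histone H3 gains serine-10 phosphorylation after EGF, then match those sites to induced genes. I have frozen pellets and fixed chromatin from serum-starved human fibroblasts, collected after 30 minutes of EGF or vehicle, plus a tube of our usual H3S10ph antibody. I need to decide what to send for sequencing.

What stands out is the pairing of starved fibroblasts with an antibody whose tolerance for lysine-9 methylation is unknown. In these cells, the bulk EGF increase appears as H3K9me2S10ph, a form that many S10ph antibodies overlook. I could produce clean maps that omit most of the induced phosphorylation.

I will therefore order an antibody to the combined epitope. Both antibodies go onto peptide dot blots first, with unmodified, K9me2, S10ph and K9me2S10ph tails at 0.5 and 1 µg. I need the new one to detect only the doubly modified tail. If our old one also detects it, it should report both forms together.

Next I will blot the pellets with each antibody, correct for total H3 and express each mark relative to its vehicle average. I also need matching cell cycle profiles, or mitotic cells could fool me.

Reports from different groups disagree, so these blots are my check that our line behaves this way. If it does, I will confirm that the antibodies work in ChIP and sequence both pull-downs. Individual promoters could still gain S10ph alone.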